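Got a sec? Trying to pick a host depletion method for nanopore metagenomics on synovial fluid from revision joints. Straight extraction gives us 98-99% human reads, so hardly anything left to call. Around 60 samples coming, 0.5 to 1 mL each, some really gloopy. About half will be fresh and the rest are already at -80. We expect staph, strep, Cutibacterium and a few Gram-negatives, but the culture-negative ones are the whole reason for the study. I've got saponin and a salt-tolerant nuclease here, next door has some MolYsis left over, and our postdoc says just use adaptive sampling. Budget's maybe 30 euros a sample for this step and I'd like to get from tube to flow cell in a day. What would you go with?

I'd use your saponin and nuclease, which fit both the budget and the day. The catch is the frozen half, because thawing damages bacteria and the nuclease then removes their DNA. Antibiotic-exposed cells in your culture-negatives may suffer similarly, so keep about 200 µL of every sample undepleted and analyse fresh and frozen separately.

Thin gloopy samples with PBS and hyaluronidase for 15 minutes at 37 °C, then pellet at 10,000 g for 5 minutes. Start with about 2% saponin for 10 minutes at room temperature, followed by roughly 250 units of nuclease in 0.5 M NaCl and 10 mM magnesium chloride for 15 to 30 minutes at 37 °C. Wash twice, bead-beat for the Gram-positives, and use a PCR-based barcoding kit, as yields will be tiny.

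Pilot this on spare fluid spiked with staph, strep, Cutibacterium acnes and a Gram-negative, both fresh and frozen, comparing human and species-specific qPCR before and after. C. acnes needs its own check because strongly alkaline detergent may lyse it despite its thick wall, though that is uncertain and may not apply to saponin. If strep or another target drops, reduce the saponin. Take a blank through every batch, since Cutibacterium is also a common contaminant.

MolYsis is a reasonable fallback if depletion is poor, but it shares the freezing problem. Adaptive sampling alone usually gives only a few-fold enrichment, so use it on undepleted frozen samples if the pilot shows heavy losses, with 16S PCR as backup for culture-negatives.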